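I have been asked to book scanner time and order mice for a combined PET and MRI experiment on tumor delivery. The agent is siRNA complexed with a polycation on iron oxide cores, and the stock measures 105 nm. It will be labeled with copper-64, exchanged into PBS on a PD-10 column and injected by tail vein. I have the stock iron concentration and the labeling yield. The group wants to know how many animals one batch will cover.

That 105 nm was measured before the column. Desalting charge-assembled particles into PBS can create micron-sized aggregates, which could lodge in the lungs before reaching any tumor. I will therefore pool the fractions where activity and particle signal coincide, pass them through a sterile 0.22 µm PVDF filter, and count doses from what comes out.

The filter should cost only about a fifth, but dilution and losses together could leave me twentyfold below stock. I need the filtrate's activity per milliliter and its concentration, read against standards of these particles. Volume per mouse is dose per kilogram × body mass ÷ filtrate concentration. Usable filtrate volume divided by that gives my head count, provided each injection is within our volume limit and holds enough copper-64 and iron.

Before ordering, I will rehearse with nonradioactive copper, sizing after labeling, desalting and filtration. I want one population, a polydispersity index below about 0.3, and free siRNA on a gel only with heparin. Experience here covers just one platform, so I will measure our own recovery too.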